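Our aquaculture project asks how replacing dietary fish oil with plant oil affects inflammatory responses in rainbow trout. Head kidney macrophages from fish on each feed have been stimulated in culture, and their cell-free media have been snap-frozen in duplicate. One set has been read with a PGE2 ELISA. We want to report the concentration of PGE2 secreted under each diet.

The primary measurement will be isotope-dilution liquid chromatography with tandem mass spectrometry (LC-MS/MS). ELISA can overstate PGE2 in macrophage media, probably through recognition of other cyclooxygenase products. Because diet may change that mixture, even the relative difference between feeds could be distorted.

Each reserved sample will receive 2 ng of PGE2-d4 per mL ahead of lipid extraction. After C18 separation, the facility will record negative-mode transitions of m/z 351.2→271.1 for PGE2 and 355.2→275.1 for PGE2-d4. PGD2 gives the same transition as PGE2, so authentic standards must show distinct peaks. We will obtain nanograms from the PGE2/PGE2-d4 area ratio and a same-run calibration curve, then divide by the volume extracted. Blank and spiked media will serve as quality controls.

The bias has not appeared in every laboratory and cannot be assumed for trout. We will therefore divide ELISA by LC-MS/MS values within each diet, without sharing a correction between diets. Unless those ratios are near one, kit results will be labeled immunoreactive prostaglandins.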